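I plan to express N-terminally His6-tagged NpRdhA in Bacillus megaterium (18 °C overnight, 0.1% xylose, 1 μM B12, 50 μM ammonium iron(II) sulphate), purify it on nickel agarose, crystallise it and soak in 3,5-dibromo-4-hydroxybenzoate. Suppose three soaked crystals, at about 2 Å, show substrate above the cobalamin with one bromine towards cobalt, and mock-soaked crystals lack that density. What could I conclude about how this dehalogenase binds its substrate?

At about 2 Å, a dibrominated aromatic ring should be readily placed. Each bromine has 35 electrons, giving two strong peaks that, with the carboxylate, fix the orientation. Density present in three soaked crystals and absent from mock soaks can be assigned to the added compound with confidence.

Could the N-terminal tag make this an unrepresentative enzyme? It would have to reshape the active site while still allowing folding, cobalamin incorporation and ordered substrate binding. A short terminal His tag is usually flexible, and the substrate pocket lies within the protein core. The maps themselves would show a folded protein with its cofactor in place. If the tag lowered expression or cofactor loading, that would cost yield or occupancy, and would be very unlikely to create a different, well-defined binding pose. It gives me no reason to discount the structure.

The model will supply the cobalt–bromine distance and identify the residues contacting the hydroxyl and carboxylate groups. These describe binding geometry, although a static complex does not establish the sequence of electron transfer and bond cleavage.

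I could conclude that NpRdhA binds 3,5-dibromo-4-hydroxybenzoate in a defined pocket directly above the cobalamin, with one bromine presented to the cobalt, an arrangement consistent with direct cobalt–halogen interaction during dehalogenation.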